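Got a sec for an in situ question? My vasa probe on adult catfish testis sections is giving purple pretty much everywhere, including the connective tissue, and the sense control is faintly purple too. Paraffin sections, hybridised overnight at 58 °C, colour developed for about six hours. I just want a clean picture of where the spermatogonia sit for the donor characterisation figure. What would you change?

My first change would be to hybridise at 65 °C with less probe. Purple connective tissue and a coloured sense control point to nonspecific binding, probably made worse by long development. Assuming a DIG riboprobe, try about 100 to 200 ng/ml, or a fifth of your current concentration, in 50% formamide buffer with tRNA. Wash twice for 30 minutes in 0.2× SSC at 65 °C, and never let the sections dry. Check the colour every 20 to 30 minutes and stop both slides together once the germ cells stand out, since vasa is abundant and often shows within an hour or two.

The other likely source is the detection step, through either sticky antibody or endogenous alkaline phosphatase. Block for an hour, use anti-DIG at 1:2000 to 1:5000, wash thoroughly, and add 1 to 2 mM levamisole to fresh NBT/BCIP.

You can separate these in one run by including a slide with no probe and another with neither probe nor antibody. If both stay clean, the probe is responsible. Colour only on the one with antibody means antibody background, while colour on both means endogenous enzyme or deteriorating substrate. Run two or three probe dilutions alongside and you may get your figure from the same experiment. If probe background persists, add RNase A after hybridisation, at 10 to 20 µg/ml for 30 minutes at 37 °C, keeping it away from your RNase-free dishes.

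Even a clean vasa stain will usually label spermatocytes too, with spermatogonia strongest and sperm negative. Identify the spermatogonia as large cells, single or in small groups along the tubule wall, and show an adjacent H&E section beside them. A testis that is not packed with sperm gives the clearest picture.

If it is still muddy after that, switch to Vasa immunostaining with an antibody known to work in catfish or a close relative, which would serve equally well for this figure.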